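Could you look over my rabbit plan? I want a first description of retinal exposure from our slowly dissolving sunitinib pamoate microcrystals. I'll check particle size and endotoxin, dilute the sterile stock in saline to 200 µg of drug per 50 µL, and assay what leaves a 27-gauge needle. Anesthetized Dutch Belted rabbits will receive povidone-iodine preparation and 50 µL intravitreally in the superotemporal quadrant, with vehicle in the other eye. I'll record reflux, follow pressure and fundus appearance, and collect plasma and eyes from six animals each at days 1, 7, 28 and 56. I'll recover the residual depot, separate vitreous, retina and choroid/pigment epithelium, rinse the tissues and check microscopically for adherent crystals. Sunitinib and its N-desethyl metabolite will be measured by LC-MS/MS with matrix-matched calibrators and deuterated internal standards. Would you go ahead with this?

Most of the places where this dose could go missing are already covered. Crystals can settle in the syringe or lodge in the needle, but you assay what emerges and record reflux. Saline dilution should dissolve little of such a poorly soluble salt. Recovering the depot separates unreleased drug from tissue exposure, while plasma and the fellow eye indicate systemic redistribution.

At dissection, a few adherent crystals could overwhelm the true retinal content, but rinsing and microscopy are reasonable safeguards for a first description. Sunitinib also binds melanin, so pigmented tissue may retain a great deal. Separating choroid and pigment epithelium from retina addresses that, and makes Dutch Belted rabbits a sensible choice. Your result will describe total retinal drug, which suits the aim, and you already measure the main active metabolite.

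The remaining concern arises once the drug is dissolved. Light converts sunitinib from its Z form to its E isomer, and the desethyl metabolite behaves similarly. Dissection lamps, your microscopic inspection and bench lighting during extraction all provide opportunities. The isomers have identical masses but can separate chromatographically, so integrating only the usual peak would miss some drug. Deuterated standards compensate only insofar as they reach the same isomer ratio, and they are added after the tissue has been illuminated. Calibrators likewise miss that earlier exposure. Thin, transparent retina could be affected more than the solid depot or dark choroid, distorting the apparent distribution. Reversion in darkness helps, but makes any error depend on the wait before injection.

I would go ahead with the animal design unchanged and one analytical precaution: have the laboratory quantify the E and Z forms together for both analytes and their standards, confirming that spiked retina gives the same total after your dissection lighting as it does when kept dark. If their method already does this, nothing needs adding. I am confident that isomerization is a real risk, though its effect here may be modest.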